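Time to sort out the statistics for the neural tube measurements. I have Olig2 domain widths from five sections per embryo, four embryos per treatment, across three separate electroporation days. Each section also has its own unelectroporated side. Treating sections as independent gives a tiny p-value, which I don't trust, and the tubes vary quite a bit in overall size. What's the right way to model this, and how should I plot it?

Treat the embryo as your experimental unit, so n is four per treatment. For each section, take the log of the electroporated width divided by the unelectroporated width, then average the five values within each embryo. The ratio handles overall tube size, and averaging removes the pseudoreplication behind your tiny p-value.

Fit those embryo means with lm(mean_log_ratio ~ treatment + day) in R. Day is best fixed, because three levels are too few to estimate a variance well. This requires treatments to share days, since any treatment run only on its own day is confounded with it. If section counts become uneven, use lmer(log_ratio ~ treatment + day + (1|embryo)) with unique embryo IDs and Kenward-Roger degrees of freedom. With balanced data, the two should essentially agree.

Compare against your control electroporation, because electroporation alone can alter a side, and use Dunnett's correction for several treatments. Exponentiate the estimate and its 95% confidence interval to report a fold change. If the electroporated side itself shrinks or overgrows, also analyze Olig2 width as a fraction of each side's dorsoventral length.

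Plot the ratios by treatment on a log axis with a line at one. Show sections as faint dots, embryo means as large symbols shaped by day, and each group's mean and interval calculated from embryos.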